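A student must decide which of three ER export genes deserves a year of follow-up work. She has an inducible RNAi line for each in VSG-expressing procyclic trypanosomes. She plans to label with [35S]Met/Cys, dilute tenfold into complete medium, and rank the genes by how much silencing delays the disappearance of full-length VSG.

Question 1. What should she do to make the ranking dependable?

She should include cycloheximide in every chase, induced and uninduced, unless a pilot shows that dilution ends labeling.

Question 2. How could dilution alone mislead her?

Some such lines keep incorporating label for up to 30 minutes. New signal hides precursor loss, so a line that labels for longer could pass for the strongest transport defect.

Question 3. When can she skip the drug?

Evidence for the effect is limited, so she should check each culture. If cellular plus released VSG signal stays level through the first drug-free half hour, dilution suffices.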